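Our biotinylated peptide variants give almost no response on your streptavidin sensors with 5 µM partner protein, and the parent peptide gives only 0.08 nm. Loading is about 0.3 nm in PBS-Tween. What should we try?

The likeliest explanation is weak binding, with the variants falling below detection. A loading of 0.3 nm is reasonable for a short peptide, so I'd improve the parent signal before interpreting the variants.

- The partner concentration may be well below the Kd. Titrate it twofold from about 50 µM, if solubility allows. A small, square response that keeps growing with concentration suggests weak binding, best fitted at steady state.
- Streptavidin may obstruct the binding site. If the response plateaus at a low level, try a PEG spacer or biotin at the other end. Also compare loadings of 0.1, 0.3 and 0.6 nm, since crowding can hinder binding.
- The partner may be partly inactive or need different conditions. Check it by size exclusion and against a known ligand, and include any required cofactor or reductant.

Subtract a biotin-blocked sensor at every concentration, because 0.08 nm could be background. Add 0.1% BSA and match the protein's buffer to the baseline buffer.

The quickest check is to premix the partner with excess unbiotinylated parent peptide. Loss of signal supports specific binding, and titrating the variants the same way ranks them without immobilisation.

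If the signal remains small, try a dimeric GST fusion, accepting that affinities will be apparent, or switch to fluorescence polarisation.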